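A network modeller would take it for granted that shuffling learned connections removes only what was learned about wiring. From my reading, it can also leave heavily driven neurons with too little inhibition, probably unsettling the whole simulation. Wiring then looks more valuable than it is.

Something comparable happens with the gene regulator YAP. Its S94A mutation is meant to cut off one partner, TEAD, but weakens association with SRF too. Responses vanish and are wrongly assigned to TEAD. The common thread is logical: two things are removed and only one is counted.

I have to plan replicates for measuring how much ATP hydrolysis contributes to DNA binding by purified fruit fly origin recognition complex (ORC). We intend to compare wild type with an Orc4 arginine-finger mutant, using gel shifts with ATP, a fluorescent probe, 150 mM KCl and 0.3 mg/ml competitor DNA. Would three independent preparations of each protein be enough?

Every replicate would depend on the same supposedly selective change. If it damages a neighbouring function, repetition only makes an inflated estimate more precise. The mutation is my shuffle, hydrolysis my learned wiring, and binding competence what might be lost unnoticed. I could report a reproducible need for hydrolysis that isn't there.

Budding yeast gives me grounds for suspicion. Its Orc4-R267A looks normal in mild footprinting, but in this buffer lacks the roughly sevenfold ATP stimulation of wild type, which binds about equally with ATP and ATPγS. Before fixing replicate numbers for fly ORC, I'll test both proteins with ATP, ATPγS and no nucleotide. If only the mutation impairs binding, I'll spend my three preparations on wild type with ATPγS versus ATP, paired on each gel.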